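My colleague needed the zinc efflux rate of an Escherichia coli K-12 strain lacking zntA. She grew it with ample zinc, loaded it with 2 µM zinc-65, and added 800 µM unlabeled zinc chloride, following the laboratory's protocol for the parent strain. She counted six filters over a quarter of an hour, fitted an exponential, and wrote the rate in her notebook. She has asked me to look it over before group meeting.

Measure this mutant's zinc IC50 for growth and compare it with 800 µM before accepting the rate. The protocol was set for cells with their main exporter intact, and exporter deletions can cut tolerance sharply, sometimes by over two orders of magnitude. If the chase lies near the IC50, it may be flooding the cells. Inhibition and dilution of the internal label can then make efflux read roughly 40% lower than it would with a tenth as much zinc. A smooth exponential gives no warning of this.

The repeat should go as follows.

1. Chase at about a tenth of the mutant's IC50, at an intermediate dose and at the original dose. Keep even the lowest well above the tracer, and leave one suspension unchased.

2. Determine zinc per cell by ICP-MS at the start and end of each chase, preferably in parallel cells loaded with an enriched stable isotope. Her filters reported only label, so a tenfold rise in cellular zinc could have passed unseen.

3. Calculate how much tracer uptake survives each chase from (Km + L)/(Km + L + U), using the uptake constant Km, tracer concentration L and chase concentration U. A gentle chase may leave much of it, so call the result net efflux. Run 100 µM EDTA alongside to curb uptake with no added metal.

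4. Fit C(t) = C0 × exp(−kt) and report k × C0 together with k and the retained fraction. Check C0 against the measured load, because an overshoot exaggerates the rate.

5. Discard as overloaded any dose that combines slower label loss with soaring total zinc, and report a lower one. She should not describe this as reduced total export, since tracer flux also depends on how much of the exportable pool is labeled.

Her number could survive these checks. The effect is not established across species, and ICP-MS alone will not distinguish internal zinc from zinc bound to the surface.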